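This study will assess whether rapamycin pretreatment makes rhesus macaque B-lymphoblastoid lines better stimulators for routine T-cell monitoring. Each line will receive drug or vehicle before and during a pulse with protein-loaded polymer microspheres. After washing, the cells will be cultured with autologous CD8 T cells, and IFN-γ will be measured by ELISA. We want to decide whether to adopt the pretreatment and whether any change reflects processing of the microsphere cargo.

We will plan for a net loss of signal. Rapamycin induces autophagy, yet treated B-cell lines can elicit less IFN-γ after washing, even with peptide that requires no processing. Unchanged viability, uptake and surface MHC-I will therefore not be taken to exclude general suppression. This expectation rests on limited human cell-line evidence, so a macaque pilot will check its direction and size.

Every line and dose, including vehicle, will have microsphere and minimal-peptide arms titrated to comparable, subsaturating responses. Within each experiment, we will compute R, the drug/vehicle IFN-γ ratio, and D = ln(R for microspheres) − ln(R for peptide).

Adoption will depend on microsphere ln(R). Processing claims will require a direct test of D against zero, assuming general suppression scales both arms equally, and evidence that labelled-microsphere uptake does not explain the difference. Parallel declines will be reported as consistent with general suppression.

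For each endpoint, about 8(s/d)² + 2 independent experiments will provide 80% power at two-sided α = 0.05, with d the target log effect and s its between-experiment standard deviation.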